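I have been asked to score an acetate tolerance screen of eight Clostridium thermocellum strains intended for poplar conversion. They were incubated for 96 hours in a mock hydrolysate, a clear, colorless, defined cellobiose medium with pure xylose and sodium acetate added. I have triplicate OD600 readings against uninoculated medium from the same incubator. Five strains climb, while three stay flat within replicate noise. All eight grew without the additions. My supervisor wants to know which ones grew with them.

Can I trust the flat traces? In real poplar hydrolysate, this organism can lighten the brown medium, cancelling modest growth or even pushing readings below zero. There I would need each culture's own supernatant as its blank, or a separate biomass measurement.

This medium is colorless, though, so the cells have no background absorbance to remove. The uninoculated blank is appropriate, and I will use the readings as they stand. I will report that five strains grew and three showed no detectable growth within 96 hours.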